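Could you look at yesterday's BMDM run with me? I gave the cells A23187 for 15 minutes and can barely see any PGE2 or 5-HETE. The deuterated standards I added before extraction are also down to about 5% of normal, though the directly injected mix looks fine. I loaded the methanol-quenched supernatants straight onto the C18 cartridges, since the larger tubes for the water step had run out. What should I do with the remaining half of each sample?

Dilute the remaining halves to 10 to 15% methanol before loading them. Skipping the water almost certainly carried your lipids straight through the cartridges. Standards that are low after extraction but normal on direct injection fit that well, and yesterday's run can't yet tell you how the cells responded.

Keep the samples at −80°C while you test the fix. Spike two blanks of your buffer and methanol with standards, then extract one diluted and one as you did yesterday. If only the diluted one recovers normally, go ahead:

1. Check whether the saved halves already contain internal standards. Add them now only if they don't, adjusting the calculation for the half volume.

2. Spin out the precipitated protein in the cold and add water to the supernatant. If you quenched with two volumes of methanol, 6 mL of water per mL of sample gives just under 10%. Without large tubes, split each sample across small ones and load them all onto one cartridge, or evaporate most of the methanol under nitrogen first.

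3. Condition the cartridges with methanol and then water, keeping them wet. Acidify the samples to about pH 3.5 just before loading, and load at roughly a drop per second.

4. Wash with water and elute as usual with methanol or methyl formate. Keep the flow-through and washes until you have seen the results.

5. Dry under nitrogen and reconstitute in 50% methanol, using half your usual volume if practical to make up for the smaller sample.

If you kept yesterday's flow-through, dilute and extract that too, as it should hold most of the missing material.

Should the diluted blank also recover poorly, check the pH, elution solvent and cartridge lot before risking any samples. If recovery returns but the peaks stay small, the cells are the next suspect, since unprimed BMDMs are modest producers. Next time, prime with LPS for PGE2 and include a well with 10 µM arachidonic acid alongside the ionophore. Sterile-filtered Staphylococcus aureus-conditioned medium (1% for 3 hours) may also stimulate BMDMs better, though this varies between labs, so test it side by side.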